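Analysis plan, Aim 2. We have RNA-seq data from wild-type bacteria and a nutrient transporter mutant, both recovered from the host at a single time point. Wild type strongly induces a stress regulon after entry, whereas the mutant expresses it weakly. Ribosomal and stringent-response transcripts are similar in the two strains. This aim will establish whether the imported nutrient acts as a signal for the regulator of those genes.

We will first induce an unrelated fluorescent reporter in both strains inside the host, pulsing separate groups shortly after entry and at the sequencing time. A quiescent mutant would miss any regulon that wild type switches on, and its ribosomal and stringent-response transcripts could still look normal, because RNA-seq measures proportions rather than synthesis. We will score the fraction of all cells above a vehicle-control threshold, alongside viable counts. If living mutants respond only early while wild type keeps responding, we will infer quiescence. We will pursue specific regulation if their late response is preserved.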